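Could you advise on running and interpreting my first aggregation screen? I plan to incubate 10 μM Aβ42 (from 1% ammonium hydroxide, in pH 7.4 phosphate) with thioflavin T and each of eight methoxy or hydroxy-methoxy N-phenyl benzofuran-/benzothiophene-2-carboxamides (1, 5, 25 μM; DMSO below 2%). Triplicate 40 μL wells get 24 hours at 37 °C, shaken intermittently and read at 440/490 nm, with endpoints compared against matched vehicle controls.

Let's start with what we measure: thioflavin T brightens when it binds fibrils, so we should ask what else could move that signal. Could our aromatic compounds glow or absorb the light? These small carboxamides should absorb mainly in the ultraviolet, at roughly 300–350 nm, and methoxy or hydroxy groups won't carry that to 440 nm. The phenols should also be mostly neutral at pH 7.4. To lose even 10% of the light at 25 μM over roughly 3 mm, we would need an extinction coefficient near 6,000 per molar per centimetre. That is implausible here, and with so little absorption we expect negligible fluorescence too.

Next, these flat, fairly greasy molecules might precipitate or compete for dye sites. Either would matter most at 25 μM, but they are neutral and we have no particular reason to expect strong competition with the dye. We can look for cloudiness and address competition when confirming hits.

So we can run the screen as planned, checking that the final mixture is at pH 7.4 and the vehicle curve rises and levels off. We subtract the dye background and express each endpoint as a percentage of matched vehicle. A dose-dependent fall most likely means less fibril, and a rise means more. If we also record the time course, we can distinguish delayed aggregation from a lower plateau. We then confirm the best hits by electron microscopy or sedimentation, remembering that fewer fibrils need not mean fewer oligomers.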